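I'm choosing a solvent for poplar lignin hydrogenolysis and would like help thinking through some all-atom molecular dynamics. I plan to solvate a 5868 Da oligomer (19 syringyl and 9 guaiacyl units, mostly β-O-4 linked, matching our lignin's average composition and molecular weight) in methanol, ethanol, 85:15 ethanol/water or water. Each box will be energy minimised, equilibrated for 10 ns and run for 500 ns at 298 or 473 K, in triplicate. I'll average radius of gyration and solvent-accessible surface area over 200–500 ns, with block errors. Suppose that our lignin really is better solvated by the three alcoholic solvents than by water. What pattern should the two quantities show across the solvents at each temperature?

I start from the competition between lignin–lignin and lignin–solvent contacts. A poor solvent makes the chain bury its aromatic rings, while a better one opens it up, increasing both radius of gyration and accessible area. With 28 units, this oligomer is long enough to show that difference.

Could one chosen structure give me a misleading trend? Sequence, branching and linkages will shift the absolute values and might reorder similar alcohols. To erase the contrast with water, though, the model would need to be unusually rigid or hydrophilic. A flexible, mostly β-O-4 chain matched to your lignin is neither.

I also wonder about the state of the solvent at 473 K. All four are subcritical but well above their normal boiling points, so a barostat at 1 bar could let them vaporise and collapse the chain. Using a reactor-like pressure above saturation, roughly 50–60 bar, and checking the densities takes care of that.

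At 298 K, I therefore expect both quantities to be clearly lowest in water and higher in methanol, ethanol and 85:15 ethanol/water. My rough estimate for the radius of gyration is 1.0–1.2 nm in water and 1.4–2 nm in the alcoholic solvents, with surface area rising alongside it. At 473 K, I expect the same grouping, probably with a smaller gap, because the globule loosens in hot water while the already open chains change less or contract somewhat. Your premise doesn't fix the order among the three alcoholic solvents, and their values may overlap.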